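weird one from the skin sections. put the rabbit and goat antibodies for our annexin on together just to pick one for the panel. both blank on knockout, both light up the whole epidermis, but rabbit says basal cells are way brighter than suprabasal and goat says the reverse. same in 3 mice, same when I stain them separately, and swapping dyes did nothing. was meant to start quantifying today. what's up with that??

Most likely both see your annexin, but at epitopes whose accessibility changes as keratinocytes differentiate, perhaps through calcium binding, partner binding or crosslinking. Next come phosphorylation or cleavage, especially at the N-terminus, then isoforms. The knockout can't distinguish these or show that brightness tracks amount.

Look up both immunogens, then stain adjacent sections with citrate pH 6 versus Tris-EDTA pH 9 retrieval, adding a dilution series to exclude saturation. If the patterns converge with retrieval, it's probably masking, so use that condition. Otherwise, try lambda phosphatase pretreatment, then blot basal and suprabasal cells (sorted on integrin alpha 6) with both antibodies to compare amounts and band sizes. A third antibody against another region helps, but mass spectrometry of the sorted cells is a stronger tiebreaker because it needs no epitope.

Hold off quantifying intensity today, since your antibody choice would decide the result. Don't average the two or pick the brighter one, as either could be misranking the layers. You can still outline the layers, ideally using K14 and K10.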